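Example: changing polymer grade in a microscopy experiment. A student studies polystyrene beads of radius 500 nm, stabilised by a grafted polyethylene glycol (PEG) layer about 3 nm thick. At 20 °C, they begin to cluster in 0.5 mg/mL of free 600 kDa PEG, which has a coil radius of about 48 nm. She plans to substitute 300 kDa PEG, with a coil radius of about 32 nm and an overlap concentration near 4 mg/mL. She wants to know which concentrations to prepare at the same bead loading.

Onset data of this kind arise because polymer coils are excluded from the narrow gap between neighbouring particles. The surrounding solution then pushes the particles together, and clusters appear when this depletion attraction becomes strong enough. Its range is set by the coil size.

On grafted beads, predictions can fail severely when the replacement chains are only a few kilodaltons and their coils are comparable in size to the coat. The dose may then be some 40–50 times that for 100 kDa PEG, although the evidence is limited. Penetration of the coat and masking by its soft repulsion are plausible but untested explanations.

In this example, even the smaller coil has a radius about ten times the coat thickness. Both polymers encounter an almost hard surface, so the ordinary calculation is suitable.

1. Write the contact attraction, in units of kT, as approximately 2πRnδ². Here R is the bead radius, n is the number density of chains and δ is the coil radius.
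2. Hold that attraction constant. Because n is proportional to mass concentration c divided by molecular weight M, the new onset is c₂ = c₁(M₂/M₁)(δ₁/δ₂)².
3. Insert the values. The result is 0.5 × (300/600) × (48/32)², or about 0.56 mg/mL.
4. Compare this with the overlap concentration. It is well below 4 mg/mL, which supports using a dilute formula.
5. Prepare a 3 mg/mL stock and test final concentrations of 0, 0.3, 0.45, 0.6, 0.8 and 1.2 mg/mL. Keep the bead loading fixed and the temperature near 20 °C.
6. Follow the samples by microscopy over several days, since clusters can develop slowly. Refine the series around the lowest concentration that differs from the polymer-free control.
7. Dilute a clustered sample below onset and confirm that it redisperses.

The student should expect an onset close to the original one, with the series settling its exact value.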